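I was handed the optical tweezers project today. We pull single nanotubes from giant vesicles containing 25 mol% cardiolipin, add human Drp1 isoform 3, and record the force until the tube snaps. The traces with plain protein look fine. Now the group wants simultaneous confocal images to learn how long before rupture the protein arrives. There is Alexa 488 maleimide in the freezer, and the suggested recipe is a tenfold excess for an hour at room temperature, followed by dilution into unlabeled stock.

What would a snapped tube tell me about the green molecules? Very little, since the unlabeled stock could cut it unaided while I timed the arrival of something inactive. That recipe essentially wipes out lipid-stimulated GTPase activity at only about one dye per monomer, and it can cost binding too. Using tweezers changes none of this. I need evidence from the probe with no unlabeled protein present.

First, I'll make monomeric EGFP fusions at each end and a BODIPY-FL iodoacetamide conjugate, and check them for solubility and aggregation. Either fusion could lose over half its activity, and the C-terminal one may be poorly soluble. BODIPY can keep stimulation, but it raises the basal rate, perhaps by aggregating, and severing hasn't been shown with it. Labs disagree about these probes, especially the better end for GFP, so I have to check ours. Rescue in cells wouldn't settle it.

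Second comes the decisive assay. I'll incubate each probe alone at 1 µM, beside wild type, with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Each runs with and without 100 µM lipid as 100 nm liposomes of 25:75 cardiolipin:DOPC. Malachite green gives me phosphate release. If the rate with liposomes divided by the rate without is near one, that probe is out. I'll also compare absolute rates, since a weak enzyme can have a respectable ratio.

Third, I'll leave each remaining probe alone on tubes for ten minutes, wash gently, and confirm binding.

Fourth, I'll image one that passes both tests. If it's the C-terminal fusion, I'll start with 0.5 µM plus 0.5 µM unlabeled Drp1, in the same buffer with 1 mM GTP at 25 °C. That proportion is workable, though not known to be best.

Finally, I'll use the lipid channel to compare the fraction cut against plain Drp1 at matched radii, lowering the probe's share if cutting suffers. I'll set vesicle tension to keep radii below 200 nm, so I don't blame the probe for an overly wide tube.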